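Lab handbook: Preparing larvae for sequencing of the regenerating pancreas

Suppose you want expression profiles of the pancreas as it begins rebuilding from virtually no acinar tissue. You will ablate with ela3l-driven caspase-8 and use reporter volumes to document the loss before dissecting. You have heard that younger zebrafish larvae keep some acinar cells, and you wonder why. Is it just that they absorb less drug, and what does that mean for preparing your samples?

Treatment at 5–7 days post fertilization leaves around a twentieth of the tissue, while treatment at 7–9 days leaves virtually none. The cause is unsettled. Most likely, immature cells in the fast-growing organ turn on the transgene after washout, although older larvae may indeed absorb more drug or hold more caspase-8 per cell. The later schedule works whichever explanation is right.

1. Raise the larvae to day 7. An earlier start would mix the transcripts of surviving acinar tissue into the response you want to profile.
2. Add 5 µM AP20187 and wash it out on day 9. Give siblings vehicle, because you need a reference of the same age.
3. Image two to four days after washout, since clearance continues without the drug. Record treated reporter volume divided by control volume.
4. Keep samples that contain some ela3l mRNA. It persists even when imaging shows virtually complete loss.
5. Collect tissue for sequencing from the larvae treated on days 7–9, with matched controls at every time point.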